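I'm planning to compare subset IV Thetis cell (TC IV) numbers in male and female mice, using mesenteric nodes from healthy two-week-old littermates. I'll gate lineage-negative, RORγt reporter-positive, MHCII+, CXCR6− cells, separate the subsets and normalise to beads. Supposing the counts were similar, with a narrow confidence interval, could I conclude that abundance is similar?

You are counting only what clears a brightness threshold, and equal counts can conceal unequal totals if real cells sit below it. That would matter for subset I, whose RORγt is so low that about 40–50% lack reporter signal in these nodes. Fate mapping rescues few, so their total comes from a lineage-negative, CXCR6−, MHCII-high, NCAM1+ gate without RORγt.

But you are studying TC IV, which express more RORγt and are properly captured by the conventional gate. Keep your plan and read the result at face value. You could conclude that TC IV abundance is similar between the sexes at this age and site, within the interval you report.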